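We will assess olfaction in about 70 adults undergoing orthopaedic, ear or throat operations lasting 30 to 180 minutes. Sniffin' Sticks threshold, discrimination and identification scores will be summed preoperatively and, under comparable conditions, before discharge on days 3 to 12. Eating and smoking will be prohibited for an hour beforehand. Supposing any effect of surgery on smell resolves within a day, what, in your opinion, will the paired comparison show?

I find it easiest to follow a patient's nose through the admission. At baseline, the olfactory epithelium has had an hour free of food and smoke. During surgery, airflow largely bypasses it if an airway device is used, while anaesthetics reach the olfactory pathways through the blood. On waking, the patient may be drowsy, dry and congested. By the stated assumption, any resulting change in smell is gone within a day. The patient then spends at least two more days, and up to eleven, breathing and smelling normally before the pens return. The state being measured is therefore recovery, whether the operation lasted 30 or 180 minutes.

I do wonder what the patient carries over from the first session. The task and the identification odours will be familiar, which could raise the score. However, identification is already near its ceiling in many adults, and remembering odours offers little help with threshold triplets. My rough estimate is a gain of zero to one point on the 48-point total. With 70 people, that could occasionally reach statistical significance, but it is far below the roughly 5.5 points regarded as a meaningful individual change.

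I also picture the patient at discharge, perhaps tired or taking analgesics, and having to concentrate through a long test. That could lower performance, but shifting the group mean by several points would need substantial impairment in many people. This seems unlikely in patients fit to go home and tested under comparable conditions.

I expect essentially unchanged scores, with a mean paired difference within roughly one point of zero, probably nonsignificant, and individuals scattering a few points either way. That would support the absence of an olfactory deficit at discharge. It would not show whether smell was impaired during the first day, which would require testing within that window.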